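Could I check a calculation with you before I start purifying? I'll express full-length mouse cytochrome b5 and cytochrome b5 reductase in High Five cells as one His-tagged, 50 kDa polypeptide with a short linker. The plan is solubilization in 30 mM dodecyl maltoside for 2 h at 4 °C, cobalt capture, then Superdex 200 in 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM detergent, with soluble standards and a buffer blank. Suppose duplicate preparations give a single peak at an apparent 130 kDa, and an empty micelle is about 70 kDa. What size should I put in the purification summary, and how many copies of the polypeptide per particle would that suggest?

The column sees the whole particle, and full-length b5 has a membrane anchor that will carry detergent with it. Your 1 mM dodecyl maltoside is well above its critical micelle concentration of roughly 0.17 mM, so that micelle should stay in place throughout the run. Taking about 70 kDa from 130 leaves about 60 kDa for protein, close to one 50 kDa chain. Put the other way, one copy plus a micelle predicts about 120 kDa, while two copies predict about 170 kDa.

Soluble standards calibrate hydrodynamic size, and bound detergent needn't exactly match an empty micelle, so the subtraction is rough. A 10 kDa excess is comfortably within that uncertainty, whereas a dimer would have to carry only about 30 kDa of detergent or run unusually small.

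Does it matter that the linker might be all that keeps b5 and the reductase together? It would if you were using the peak to claim that they bind each other. But you're counting fusion chains, and each weighs 50 kDa whether its domains touch or not. Loosely tethered domains would, if anything, make a monomer look a little larger, which fits your number.

I'd write: "Single peak with an apparent mass of about 130 kDa by size exclusion, including detergent, consistent with one copy of the 50 kDa fusion polypeptide per micelle."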